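Sulfide salts are often assumed to induce protein persulfidation in cultured cells, but a brief pulse does not guarantee it. In HEK293 cells in serum-free medium, 200 μM NaSH or Na₂S for 30 minutes leaves almost no sites measurably increased by SILAC proteomics. The polysulfide Na₂S₄, at the same dose and time, raises nearly all quantified sites. The slow donor GYY4137, at 1 mM for four hours, raises most, though less strongly.

Results with sulfide salts differ between labs. Na₂S at 100 μM for one hour clearly raises total persulfidation in SH-SY5Y and bovine endothelial cells, as does NaSH in human endothelial cells (four hours) and mouse tenocytes (24 hours). That is overall signal by imaging or gels, not individual sites. The reason for the difference is unknown.

Sulfide needs an oxidation step to modify reduced thiols, whereas polysulfide reacts directly. This is one possible explanation for the flat response, but it does not mean that cells cannot respond to sulfide. Another explanation is that the dose or timing misses the rise.

Before committing to a sulfide salt, pilot it against vehicle in your own cells and assay, with Na₂S₄ as a positive control. Don't substitute a purified enzyme's activity, which can rank donors differently.

One workable site-level method is to quench with trichloroacetic acid, label with iodoacetyl-biotin under denaturing conditions, mix the SILAC samples and digest. Capture on streptavidin, elute with TCEP, alkylate, and exclude peptides lacking cysteine from the analysis. Elution removes the extra sulfur, so identification is indirect.

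Untreated cells already yield many putative persulfide peptides, so judge induction from ratios. Divide each by the median ratio of non-cysteine peptides in the unenriched input, because centering the eluate would erase a broad increase. Workable criteria are quantification in three of four label-swapped replicates, a rise of at least 1.3-fold, and p ≤ 0.05 in a one-sample t-test.

A flat result does not exclude small changes or changes on rare proteins. Proteome-wide site responses to the salts in other cells, or at other doses and times, aren't established. Nor should you count on polysulfide sites matching those of endogenous H₂S.

To map susceptible sites, use polysulfide. For a sulfide salt, let the pilot decide. If it raises the signal, proceed, but don't assume that H₂S itself is responsible, because the salts carry trace polysulfide. If neither donor works, troubleshoot the reagents, enrichment and normalization. If only polysulfide does, try other sulfide doses and times, or measure total persulfidation, before concluding that your cells don't respond.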